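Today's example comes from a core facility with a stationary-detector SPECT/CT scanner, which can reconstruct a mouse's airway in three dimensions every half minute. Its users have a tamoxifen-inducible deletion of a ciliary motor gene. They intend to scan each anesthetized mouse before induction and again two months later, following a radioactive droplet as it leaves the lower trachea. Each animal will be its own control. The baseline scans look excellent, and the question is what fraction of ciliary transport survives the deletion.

Think about what else happens in that trachea during a scan. The mouse exhales, and each exhalation nudges mucus toward the mouth. Even quiet, anesthetized breathing can sustain roughly four-fifths of normal clearance with no ciliary movement. Neither pairing nor three-dimensional imaging tells you which force moved the droplet.

Could you measure that airflow transport in immotile mice and subtract it? No, because it adds little when cilia work and takes over when they fail. You have to stop the breathing. That means giving up the paired design and comparing induced mice with tamoxifen-treated littermates lacking Cre, in one terminal scan each.

First, euthanize the mouse by ketamine/xylazine overdose, leaving the airways intact. Confirm death and continue at once, with the same delay for every animal. This is the step that matters most.

Second, keep the body horizontal and at 37°C, including inside the scanner.

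Third, place radioactive alignment markers under the skin, and slowly deposit about 150 nL of technetium-99m sulfur colloid, about 10 µCi, near the tracheal bifurcation. Check beforehand that your scanner can quantify that activity in short frames.

Fourth, start acquiring within about 30 seconds and record for 15 minutes, excluding the stomach.

Fifth, compute percent cleared as 100 × (1 − remaining counts/initial counts). Fit the early, fast phase, usually five minutes, letting your control curves confirm the window.

Finally, report 100 × induced slope/control slope, with both measured after death.

Laboratories have had mixed results with this, so validate it on your scanner. Euthanized controls should stay near the live rate, roughly a tenth of the tracer per minute, and euthanized mice with known immotile cilia should clear almost nothing. If controls are sluggish, look for cooling, delay or cannula damage. And be careful with intermediate values: nobody has established that half the slope means half the ciliary function.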